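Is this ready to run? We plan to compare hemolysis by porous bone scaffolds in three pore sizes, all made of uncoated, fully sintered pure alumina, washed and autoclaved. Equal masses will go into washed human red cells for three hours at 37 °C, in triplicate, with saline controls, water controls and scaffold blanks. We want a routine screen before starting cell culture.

It resembles a plan that can go wrong, in which a brief test is asked to vouch for a long exposure. Delayed activity then passes for inactivity, much as a sluggish bacteria-bursting enzyme looks dead in a run timed for the normal one. Calcium magnesium silicate scaffolds can all seem harmless at one hour and differ greatly in lysis by 24 hours, probably because they keep altering the liquid.

That concern depends on a material that dissolves or exchanges ions. Sintered alumina is essentially inert in saline, and yours carries no coating to break down, so there is no continuing reaction to wait for.

Go ahead as written. Subtract the blanks, scale each reading between the saline and water controls, and apply the conventional limits of 2% and 5%.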